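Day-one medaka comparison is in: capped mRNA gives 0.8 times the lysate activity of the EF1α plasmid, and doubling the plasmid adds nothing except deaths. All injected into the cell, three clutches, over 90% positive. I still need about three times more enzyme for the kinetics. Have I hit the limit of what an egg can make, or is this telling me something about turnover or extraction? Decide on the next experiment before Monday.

I doubt you have reached the egg's limit, although you have probably reached the useful plasmid dose for the cell. Similar mRNA and plasmid yields at one time point cannot establish a shared ceiling. I would next inject the plasmid into the yolk. With medaka ef1αA, this can give roughly the threefold gain you need even after extra deaths, possibly through expression in the yolk syncytial layer. mRNA gains little there. Check which EF1α promoter you have, and confirm the gain for your enzyme.

1. Split three clutches between cell and yolk injection at the one-cell stage, with about 20 eggs per group and uninjected controls. Use 2 to 4 nl of 10 ng/µl plasmid, with 100 ng/µl Ac mRNA if it is a Ds vector. The gain without Ac is uncertain.
2. Keep at 28°C and harvest at 24 h, since activity tends to fall afterwards. Compare total activity per egg injected, so that deaths count. The percentage positive will be high at both sites and hides yield differences.
3. Grind whole eggs, yolk included, cold with protease inhibitors, and assay the homogenate, supernatant and resuspended pellet. Activity in the pellet calls for better grinding or a mild detergent, such as 0.1% Triton X-100.
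4. Assay a dilution series, and mix active lysate with uninjected lysate. Disproportionately low activity in concentrated samples points to inhibition or assay saturation, while loss on standing suggests instability.

If nothing helps, pool three to four times as many eggs at the original dose, or shrink the reaction volume. Start freezing spare injected eggs now, after checking that activity survives a thaw.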